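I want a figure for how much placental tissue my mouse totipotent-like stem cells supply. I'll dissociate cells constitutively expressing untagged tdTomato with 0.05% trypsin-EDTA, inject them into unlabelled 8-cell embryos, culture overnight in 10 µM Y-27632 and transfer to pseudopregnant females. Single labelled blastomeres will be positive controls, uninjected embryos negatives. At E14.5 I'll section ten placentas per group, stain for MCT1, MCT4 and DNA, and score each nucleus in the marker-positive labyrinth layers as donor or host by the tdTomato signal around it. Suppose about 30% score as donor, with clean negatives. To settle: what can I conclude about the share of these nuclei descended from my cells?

You cannot conclude that 30% of these nuclei descend from your cells, and the true share could be much lower.

MCT1 and MCT4 mark the two syncytiotrophoblast layers, which form by cell fusion. Untagged tdTomato spreads through their shared cytoplasm, so a few donor nuclei can make many host nuclei score as donor. Red signal also cannot prove that your cells became trophoblast before fusing. Uninjected negatives cannot reveal this, and blastomere controls suffer the same inflation.

The 30% measures nuclei within labelled cytoplasm. To count ancestry, use a marker fixed in the genome, such as donor-specific DNA FISH. Even nuclear-targeted fluorescent proteins can enter neighbouring nuclei in a syncytium.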